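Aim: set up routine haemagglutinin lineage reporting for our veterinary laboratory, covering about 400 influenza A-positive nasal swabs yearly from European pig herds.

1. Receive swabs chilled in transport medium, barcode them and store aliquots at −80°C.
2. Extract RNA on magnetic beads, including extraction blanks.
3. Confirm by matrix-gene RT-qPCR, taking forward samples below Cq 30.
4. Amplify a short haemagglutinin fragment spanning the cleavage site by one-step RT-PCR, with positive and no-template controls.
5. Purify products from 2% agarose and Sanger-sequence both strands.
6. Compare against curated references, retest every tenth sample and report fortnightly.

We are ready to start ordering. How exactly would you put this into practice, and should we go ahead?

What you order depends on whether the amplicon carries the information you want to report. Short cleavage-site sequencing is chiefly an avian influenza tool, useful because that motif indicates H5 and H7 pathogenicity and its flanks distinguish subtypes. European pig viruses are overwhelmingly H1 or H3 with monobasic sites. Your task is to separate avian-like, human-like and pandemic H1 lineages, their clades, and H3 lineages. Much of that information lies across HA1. Fine clade calls would need that longer sequence, but routine reports can stop at the main lineages, which differ enough for about 200 bases to separate them.

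Will every lineage amplify in the first place? The plan names no primers, and the obvious purchase is a universal cleavage-site pair. Yet the divergence that makes the fragment informative can also affect its priming sites, and a pair developed mainly on avian viruses need not fit pig viruses. Mismatches near a 3′ end can prevent amplification even with abundant RNA. Your Cq cutoff measures the conserved matrix gene, so it says nothing about this fit, and one positive control vouches for only one strain. You could lose many strong swabs and report a distorted picture of what circulates.

I would go ahead, with primers matched to the swine lineages. Align recent European sequences separately for avian-like H1, human-like H1, pandemic H1 and H3, choose one closely fitting pair for each, and pool them at about 0.2 µM per primer. Before ordering in bulk, confirm that the pool yields readable sequence from known swabs of every lineage, including some near Cq 30. The other steps can stay.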